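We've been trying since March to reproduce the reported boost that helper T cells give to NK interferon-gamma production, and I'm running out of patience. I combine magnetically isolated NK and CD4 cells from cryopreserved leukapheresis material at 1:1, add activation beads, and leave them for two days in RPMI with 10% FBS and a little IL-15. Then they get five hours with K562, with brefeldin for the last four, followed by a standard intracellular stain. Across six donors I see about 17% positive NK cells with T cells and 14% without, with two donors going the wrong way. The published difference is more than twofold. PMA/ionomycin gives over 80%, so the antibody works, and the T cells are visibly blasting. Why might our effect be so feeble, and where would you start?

I'd start by dropping the IL-15 and checking your gate. Helper T cells act largely through IL-2, which shares receptor signalling chains with IL-15, so your controls may already be helped.

NK cells can also acquire CD3 from activated T cells, so strict exclusion may discard the helped ones. Regate your files to keep CD3 dim CD56 positive singlets, and confirm with NK cells dye-labelled before mixing.

Compare zero and your usual IL-15 dose, with and without T cells, in three donors. Include NK cells with 100 U/ml IL-2, and track viability.

- If IL-2 works but T cells don't, measure supernatant IL-2, since blasts consume it. Try 18 to 24 hours or more T cells.
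- If neither works, you may lack accessory cell IL-12. Add 10% autologous monocytes or 0.1 to 1 ng/ml IL-12, and check whether the paper used PBMCs or a different restimulation.
- If everything stays weak, rest thawed cells overnight or try fresh blood, since freezing blunts K562 responses in ways PMA bypasses.

Confirm any boost with IL-2 blockade.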